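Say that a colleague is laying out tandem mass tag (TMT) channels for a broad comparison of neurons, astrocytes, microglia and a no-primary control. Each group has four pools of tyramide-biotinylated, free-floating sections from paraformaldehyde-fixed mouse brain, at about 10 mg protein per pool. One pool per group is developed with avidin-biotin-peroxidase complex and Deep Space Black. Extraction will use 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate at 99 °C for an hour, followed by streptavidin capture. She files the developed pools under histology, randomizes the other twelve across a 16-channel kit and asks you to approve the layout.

The layout should use all sixteen channels. Filing the developed pools under histology removes a quarter of the replicates, although sections stained this way should give relative protein abundances similar to unstained ones after her extraction and enrichment. She has ample input, her question concerns broad differences, and the staining falls equally on all groups, including the control.

She should process all sixteen pools alike, capturing about 9 mg protein from each on 340 µL streptavidin-sepharose in 2% SDS for two hours at room temperature. After washing and trypsin digestion, each pool gets its own channel, drawn at random from the full set. A stained pool should not be merged with an unstained one, as that would lose both a replicate and the chance to compare them.

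The evidence for agreement is still slim, so she should record staining status on the channel map and confirm that each stained sample matches its three unstained partners about as closely as they match each other. Ask her to redraw the map with four replicates per group.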